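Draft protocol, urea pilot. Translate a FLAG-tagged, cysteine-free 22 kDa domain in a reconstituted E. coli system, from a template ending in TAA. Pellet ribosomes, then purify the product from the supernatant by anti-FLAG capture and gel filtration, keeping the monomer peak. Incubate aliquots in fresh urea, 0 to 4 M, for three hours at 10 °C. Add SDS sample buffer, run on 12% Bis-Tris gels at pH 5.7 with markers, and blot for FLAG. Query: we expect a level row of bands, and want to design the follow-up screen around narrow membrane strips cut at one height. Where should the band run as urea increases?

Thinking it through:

The strips will work if the FLAG signal stays on one species whose mobility in SDS is independent of its earlier urea exposure. Urea may unfold the domain in the tube, but SDS should then erase that conformational difference. What could survive into the gel?

With cell-free translation and an acidic gel, I first wonder about peptidyl-tRNA, whose ester bond would be preserved at pH 5.7 and give a much slower band. Here, though, the template ends in TAA, so a normal reconstituted system with release factors should free the chain. Pelleting removes ribosome-bound material, and keeping the monomer peak should exclude most remaining tRNA conjugates, which are roughly twice the mass. There is little reason to expect that species in these aliquots.

Could urea change the chain itself? Carbamylation needs cyanate, and very little should form in fresh urea over three hours at 10 °C. Disulfide isomers and disulfide-linked dimers are impossible without cysteine. Unfolding could expose the domain to a protease, but a reconstituted system followed by two purification steps makes significant contamination unlikely. An SDS-resistant fold could give a second band, although that is unusual and nothing here suggests one.

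That leaves the loading conditions. Urea is uncharged, is diluted by the sample buffer and largely stays near the well as the protein migrates away, so I would not expect the distortion that concentrated salt or guanidinium causes. The acidic FLAG tag may shift the apparent mass slightly, but equally in every lane. Detection also relies on a linear epitope, so earlier unfolding should not matter.

I expect, with good confidence, a level row at about 22 kDa, or slightly above, from 0 to 4 M urea. Go ahead with the pilot as written, and centre the screening strips on the position it shows.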